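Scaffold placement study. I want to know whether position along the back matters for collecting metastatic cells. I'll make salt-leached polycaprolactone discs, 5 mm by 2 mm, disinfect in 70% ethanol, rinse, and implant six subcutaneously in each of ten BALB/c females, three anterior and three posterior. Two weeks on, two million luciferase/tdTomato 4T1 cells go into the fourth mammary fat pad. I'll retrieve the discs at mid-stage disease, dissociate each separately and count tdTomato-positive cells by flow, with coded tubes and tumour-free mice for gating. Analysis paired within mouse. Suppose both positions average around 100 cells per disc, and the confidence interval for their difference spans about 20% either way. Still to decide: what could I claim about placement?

I could claim that anterior and posterior discs collect similar numbers of tumour cells, with any average difference unlikely to exceed about 20%, or 20 cells per disc. Either position will do for this scaffold in the 4T1 model at mid-stage disease, unless a difference that small matters to a later experiment.

The interval is what supports this, because it puts a limit on the difference. I'll calculate it from the ten mice, averaging the three discs at each position. Pairing removes variation in tumour burden between animals, coded tubes keep my expectations out of the counts, and tumour-free mice set the background for the gate.

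Could six discs compete for circulating cells and flatten a real difference? They would have to remove a substantial share of the cells in the blood. Each is only about 40 µL in volume and receives a tiny fraction of cardiac output, while circulating cells are cleared mainly in the lungs and other large capillary beds. One disc can hardly change what reaches another. Both positions also draw on the same arterial blood, so even slight depletion would lower them in proportion and leave a better site still ahead. Competition doesn't alter the comparison.

I'll keep the six-disc design, report about 100 cells per disc at both positions with the paired interval, and choose between the two sites on surgical convenience.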